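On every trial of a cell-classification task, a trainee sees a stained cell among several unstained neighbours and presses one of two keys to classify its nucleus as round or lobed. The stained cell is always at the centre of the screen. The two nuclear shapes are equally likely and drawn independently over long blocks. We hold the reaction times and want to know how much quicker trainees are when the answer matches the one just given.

Begin by letting each past response contribute to the present time:

T = a − Σ b_k R_k g(d_k) + error.

Here R_k is +0.5 for a match k trials back and −0.5 otherwise, b_k is the benefit at that lag, and g scales it by the distance between targets, with g(0) = 1.

When targets move and the question is whether priming follows them, the first lag can mislead, because older responses may help at positions where the latest does not. Several lags and competing forms of g are then needed. These targets are all central, so every distance is zero and all spatial rules reduce to

T = a − Σ b_k R_k + error.

Because the answers are independent and equally likely, older matches average to zero whether the latest answer repeats or switches. The two expected times are thus a − b_1/2 and a + b_1/2, which differ by exactly b_1.

The usual subtraction is therefore right. Label repeats in the original order, keep correct trials following correct trials, and compute each trainee's mean switch time minus mean repeat time. Report the group mean with its confidence interval.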